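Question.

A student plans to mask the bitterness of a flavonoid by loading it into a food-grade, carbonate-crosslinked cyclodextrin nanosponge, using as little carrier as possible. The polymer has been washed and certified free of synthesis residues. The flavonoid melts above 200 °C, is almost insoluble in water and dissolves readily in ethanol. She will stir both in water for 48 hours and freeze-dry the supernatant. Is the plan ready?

Model answer. Leftover crosslinker is the obvious concern in something to be eaten, but the certification covers that. The weakness is that a solid host must be filled from a liquid carrying almost no guest. Uptake in such cases is probably limited by the dissolved supply, however strongly the liquid favours binding. Water will offer this network little flavonoid, and the work-up discards whatever sediments, so she is likely to overestimate the carrier needed per serving.

The plan needs a solvent screen first, because a concentrated ethanol soak followed by filtration can raise loading roughly tenfold, although that isn't assured for every flavonoid. She should confirm that her polymer stays a manageable solid in absolute ethanol, then stir it at 5 mg/mL with 10 mg/mL flavonoid for 48 hours in darkness. Water and 50% ethanol should run alongside. She should filter all three, dry them at 25 °C for three days, and choose by extracted flavonoid per mass of carrier.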